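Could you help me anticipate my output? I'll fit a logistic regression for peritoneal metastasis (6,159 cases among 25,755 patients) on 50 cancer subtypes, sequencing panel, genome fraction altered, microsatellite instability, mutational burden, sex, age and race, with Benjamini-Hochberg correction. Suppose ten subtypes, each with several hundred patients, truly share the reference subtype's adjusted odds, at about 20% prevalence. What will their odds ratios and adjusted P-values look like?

I'll start with whether this many terms could overfit. There are roughly 60 parameters and 6,159 events, or about 100 events per parameter. Appreciable overfitting would need something nearer ten or fewer. Very rare subtypes could have unstable estimates, but these ten each contribute dozens of cases or more.

Next I consider the shared reference. With 300 patients at 20% prevalence, a subtype's log odds has a standard error of about 0.14. Comparison with a large reference gives roughly 0.15, or 0.20 if the reference is similarly sized. Any chance error in the reference shifts all ten estimates together, but the standard errors already include it.

I therefore expect odds ratios scattered around 1, mostly between about 0.75 and 1.35, or 0.67 and 1.5 with the smaller reference, and confidence intervals usually spanning 1. Raw P-values will spread across 0 to 1, with about 0.5 of the ten expected below 0.05. Adjusted values will be at least as large, mostly around 0.2 to 1, depending on how many other terms have real effects. Most likely none of the ten will be significant, although an occasional false positive is compatible with Benjamini-Hochberg control.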